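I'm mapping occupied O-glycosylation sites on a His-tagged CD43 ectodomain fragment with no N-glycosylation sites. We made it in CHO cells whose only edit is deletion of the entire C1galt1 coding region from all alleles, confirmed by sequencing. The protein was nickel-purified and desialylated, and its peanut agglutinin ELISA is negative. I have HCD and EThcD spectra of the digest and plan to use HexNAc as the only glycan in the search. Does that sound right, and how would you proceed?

Yes, that search suits your material. Residual core 1 is a concern when cells lack only COSMC, the chaperone, because the synthase gene remains. Reports on those cells are mixed, so one checks by including Hex1HexNAc1 even after a negative ELISA. Your deletion removes the synthase itself, leaving no enzyme that could fold by another route. Go ahead with Tn.

1. Build a database containing your construct, CHO proteins and common contaminants. Match the cleavage rules to your protease, and allow missed cleavages, since nearby glycans can obstruct digestion.

2. Enter HexNAc (+203.0794 Da) as a variable modification on serine and threonine, along with your normal alkylation and oxidation settings. CD43 is densely glycosylated, so raise the limit per peptide until every possible site can be filled.

3. Leave sialylated forms out, because you removed sialic acids before the run.

4. Search with your instrument's usual mass tolerances, and filter to a 1% false discovery rate using decoys. Confirm that glycopeptide matches show the HexNAc oxonium ion at m/z 204.087 in HCD.

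5. Assign positions from the EThcD spectra. HCD tends to strip GalNAc from the peptide, whereas c and z ions generally retain it. Accept a site when fragments distinguish it from neighboring serines and threonines. Otherwise, give the number of GalNAc residues within that stretch and mark their positions as unresolved.

6. Verify the product in the ordinary way by reviewing strong unassigned spectra for unexplained sugar increments. If you have an intact mass spectrum, compare it with the expected ladder of peaks about 203 Da apart.

7. Report sequence coverage, localized sites and unresolved stretches. Regions without coverage should be labeled as unobserved. Any occupancy figures drawn from peak areas are rough, since adding sugars changes how well a peptide ionizes.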